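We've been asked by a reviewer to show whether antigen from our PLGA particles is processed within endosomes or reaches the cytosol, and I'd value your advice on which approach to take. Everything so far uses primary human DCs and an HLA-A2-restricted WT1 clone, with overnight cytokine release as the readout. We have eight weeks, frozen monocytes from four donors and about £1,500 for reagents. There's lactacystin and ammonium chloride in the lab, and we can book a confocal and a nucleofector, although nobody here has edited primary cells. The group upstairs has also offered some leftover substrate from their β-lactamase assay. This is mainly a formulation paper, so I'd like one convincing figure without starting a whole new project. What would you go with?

I'd use a short inhibitor pulse with your existing clone, because that follows the antigen that actually gets presented. The β-lactamase assay would mean making new particles containing active enzyme, and editing could swallow your eight weeks.

Buy epoxomicin, which is more selective than lactacystin, leupeptin and an HLA-A2 antibody. Spend two weeks piloting on one donor, starting around 0.1 to 1 µM epoxomicin and 50 to 100 µM leupeptin. Pretreat DCs for 30 minutes, add particles for four to six hours with the inhibitors present, then wash and fix in 0.5% paraformaldehyde for ten minutes. Quench with glycine, wash well and add the clone overnight. If fixation kills the signal, use washed live DCs and five-hour intracellular IFN-γ staining.

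Then run all four donors in triplicate, including empty particles and a subsaturating minimal peptide control for each drug. Stain parallel drug and vehicle wells for viability and surface HLA-A2, since peptide responses can stay normal when HLA-A2 falls. Plot percentage inhibition by donor, with particles beside peptide. Test particle supernatant on prefixed DCs too, since leaked peptide can mimic endosomal processing. If you use a TLR4 agonist, test with and without it, as it may shift processing towards the proteasome.

Selective inhibition by epoxomicin supports cytosolic processing, while leupeptin sensitivity with epoxomicin resistance supports an endosomal route. Keep ammonium chloride (10 to 20 mM) as supporting evidence, since it can also enhance presentation by sparing antigen. Like chloroquine, it might lower HLA-A2, in which case you couldn't attribute inhibition to processing.

That should be enough for a formulation paper. If it's ambiguous, nucleofect mRNA encoding the TAP inhibitor ICP47, against a control mRNA, which needs no editing.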